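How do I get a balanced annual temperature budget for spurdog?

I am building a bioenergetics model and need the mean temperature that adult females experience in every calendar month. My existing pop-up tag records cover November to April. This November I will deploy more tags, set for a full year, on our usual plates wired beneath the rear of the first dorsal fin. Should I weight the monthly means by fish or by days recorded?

Average within fish first, but no weighting can restore a missing summer. Wires in that thin rear muscle can migrate out after six to seven months, ending your records around May or June.

Mount the plates farther forward, with the front wire through the cartilage at the first dorsal spine's base and the back wire through muscle. Locate the cartilage beforehand in a similarly sized carcass, so that you miss the hard spine and vertebral column. Evidence for this fix is limited, so check recaptured sharks for wire movement.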